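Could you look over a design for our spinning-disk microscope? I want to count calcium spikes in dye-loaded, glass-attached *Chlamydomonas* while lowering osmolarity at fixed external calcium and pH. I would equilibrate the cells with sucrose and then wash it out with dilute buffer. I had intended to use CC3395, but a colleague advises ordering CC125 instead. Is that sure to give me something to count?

Yes, across a population of well-loaded cells given a strong shock. Walled CC125 spikes on severe dilution, though you should expect a third to a half of individual cells to stay quiet. Wall-deficient CC3395 gives no detectable spikes even in near-pure water, so a different microscope is no reason to keep it.

1. Acclimate CC125 for an hour or longer in buffer with 100 mM sucrose.
2. Change to sucrose-free 10% buffer at 3 ml/min. Keep both solutions at 300 µM Ca²⁺ and pH 7.4. This takes the place of the usual shock, deionized water with 50 µM CaCl₂. Do not soften it, since small drops leave walled cells silent too.
3. Capture cell-body Oregon Green BAPTA and Texas Red dextran fluorescence at 200-300 ms per frame. Confirm that your spinning disk delivers a signal-to-noise ratio of at least 10, as the events average just 6% or so.
4. After smoothing and baseline correction, score green/red increases exceeding 3% for two or more frames.

Take your colleague's advice and order CC125.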